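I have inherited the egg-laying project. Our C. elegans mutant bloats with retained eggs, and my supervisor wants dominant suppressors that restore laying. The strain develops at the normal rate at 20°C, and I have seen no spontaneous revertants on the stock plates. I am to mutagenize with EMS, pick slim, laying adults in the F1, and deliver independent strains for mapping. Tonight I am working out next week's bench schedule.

The usual move is to treat late L4s or young adults, but that could leave me with convincing F1s that never give a strain. Ethylated guanines do not always mispair at the first replication. After late treatment, a mutation can become fixed partway through F1 development, reaching the egg-laying system while missing the germline. I need fixation to happen while the parent's germ cells are still dividing, so I will treat L2s.

On Monday I will bleach adults and leave the eggs to hatch overnight without food. On Tuesday afternoon I will feed the L1s, and about 20 hours later I will give our normal EMS dose. First I will check that they are roughly a third of adult length, with no pale vulval crescent. Anything from L1 to L3 is acceptable. A crescent means L4, and I will avoid adults even if they have no eggs yet.

Should I worry about jackpots? With so few germ cells, immediate fixation would fill much of a brood with one allele. Since fixation lags, I expect mostly a few siblings per event. I will allow extra parents in case broods are smaller.

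The parents will go onto many plates, which I will search repeatedly as successive F1s mature. I will single several candidates from each positive plate to cover sterility, but credit each plate with only one independent line.

Then I will score every candidate's F2. About three-quarters laying normally indicates a heterozygote. A completely suppressed brood could be a real homozygote, so I should not assume contamination. A completely bloated brood suggests a mosaic.

My check is transmitting candidates divided by fertile candidates, and if it is low I will treat earlier. The case against adults is clear, but the evidence against L4s is weaker, and L2's edge over neighboring stages is only a hint. If I try another stage, I will compare independent heritable lines per treated parent.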